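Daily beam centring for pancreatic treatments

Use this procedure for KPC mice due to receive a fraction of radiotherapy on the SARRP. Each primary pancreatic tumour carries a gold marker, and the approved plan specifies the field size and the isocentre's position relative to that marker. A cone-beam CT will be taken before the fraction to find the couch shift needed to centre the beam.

1. Confirm that the scan is only for centring. When the tumour itself must be enhanced for contouring, we inject the liver agent Fenestra LC intravenously a day ahead and outline the whole mass, dim parts included, because it is unclear at one hour and patchily bright at 24. Here the marker supplies the position, and the field is already defined.
2. Anaesthetise the mouse and place it in its planned posture. Matching the posture helps preserve the intended beam paths.
3. Take the CT without contrast. Gold attenuates X-rays far more strongly than soft tissue, so the marker shows even though the tumour blends into its neighbours.
4. Locate the marker's centre in all three planes and apply the offset in the plan. This gives the point on which the beam must be centred, without requiring a tumour border.
5. Shift the couch to bring that point to the isocentre. The unenhanced scan provides everything this task needs, so deliver the fraction as planned.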